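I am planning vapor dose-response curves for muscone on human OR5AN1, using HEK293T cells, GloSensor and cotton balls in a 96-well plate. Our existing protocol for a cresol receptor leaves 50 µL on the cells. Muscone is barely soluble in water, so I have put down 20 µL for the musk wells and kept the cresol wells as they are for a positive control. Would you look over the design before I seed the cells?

Give the musk wells the same 50 µL as the cresol wells, at every dose and in the blanks. Poor solubility makes a short path through water sound attractive, but hydrophobic odorants also lose signal when the layer is thinned. Your proposed volume could make the peaks roughly three times smaller, and the mismatch would make OR5AN1 look feeble beside the control. Diffusion estimates leave out how well the cells and reporter tolerate scant medium. Only a few odorants underpin this guidance, so check any departure from 50 µL with a volume series at one muscone dose.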